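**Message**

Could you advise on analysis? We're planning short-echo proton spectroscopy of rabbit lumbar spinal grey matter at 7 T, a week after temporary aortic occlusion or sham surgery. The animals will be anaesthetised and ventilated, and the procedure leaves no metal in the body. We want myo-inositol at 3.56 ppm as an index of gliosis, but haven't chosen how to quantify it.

**Reply**

Surgical clips spoiling the field would be most people's first concern, but you'll have none.

Think instead about relying on one spectral address. If two molecules live there, the total tends to be booked to the one you came looking for. People assaying template jumping by reverse transcriptase overcount in this way, since jumps to the wrong template can produce DNA of the expected length.

For you, the extra molecule would be glycine, a major spinal transmitter. It could inflate myo-inositol, and its changes could mimic or mask a glial response.

Glycine appears to dominate that peak in mouse lumbar grey matter, so I suspect it matters in rabbits, though you'll need to check. Simulate a basis for your sequence with both metabolites, and fit to 4.2 ppm. Scan phantoms and a few animals at an echo time near 30 ms too, where coupling should suppress myo-inositol while glycine remains detectable. If myo-inositol's Cramér-Rao bounds mostly exceed about 15%, call its change undetermined, and use glial staining to establish gliosis.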